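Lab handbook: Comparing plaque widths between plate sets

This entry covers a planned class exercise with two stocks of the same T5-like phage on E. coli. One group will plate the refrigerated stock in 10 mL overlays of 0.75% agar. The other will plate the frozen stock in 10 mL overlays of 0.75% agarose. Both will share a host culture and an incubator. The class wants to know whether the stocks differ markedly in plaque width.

The gelling agent distorts size comparisons in soft overlays. At 0.2-0.3%, this kind of phage makes plaques at most half as wide in agarose as in agar, in all likelihood because agarose forms the stronger gel. Both overlays in this exercise are at 0.75%, where the two materials give similarly small plaques. The planned comparison of widths can therefore go ahead.

1. Prepare each overlay with 7.5 g of its gelling agent per liter of LB. Weigh carefully, because concentration affects how fast phages diffuse and how large plaques grow.

2. Use one batch of 1.5% agar base plates, so that both sets of lawns have the same nutrient supply.

3. Make tenfold dilutions of each stock. A range of dilutions ensures that some plates will have separate plaques with measurable edges.

4. Mix 100 μL of dilution and 200 μL of the shared host suspension into 10 mL of overlay at 47 °C, and pour promptly. Equal volumes keep layer depth and starting cell density alike. Pour three plates per dilution to show variation between plates.

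5. Let the plates set for 30 minutes at 20 °C, then incubate them together overnight at 37 °C. Equal timing gives both sets the same opportunity to grow.

6. Photograph the plates beside a scale and measure enlarged images. Plaques will be small in both gels, so a ruler alone is too coarse.

7. Measure every isolated plaque within a preselected area, with the stock labels hidden. This prevents students from favoring the largest ones.

8. Calculate a mean width for each plate and compare the stocks using those means, since plaques on one plate share the same conditions.

Keep both overlays as planned, and compare the widths directly without a correction for the gelling agent.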